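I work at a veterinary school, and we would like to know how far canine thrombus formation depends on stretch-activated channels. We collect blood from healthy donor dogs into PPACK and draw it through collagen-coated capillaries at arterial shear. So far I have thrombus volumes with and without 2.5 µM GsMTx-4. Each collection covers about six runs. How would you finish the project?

Spend your spare runs on blocking P2X1. In human platelets, your peptide dose suppresses calcium responses through this ATP-gated channel by approximately 40%. Since P2X1 assists thrombus growth in whole blood, your present design risks overestimating the stretch-activated share.

I would not assume identical pharmacology in dogs, so start by loading washed canine platelets with Fura-2. Include external calcium and 0.32 U/mL apyrase, then stimulate with 10 µM α,β-methylene ATP. Make sure there is a response and that 1 µM NF449 removes it, and see how much GsMTx-4 reduces it.

Then give each dog four capillaries with equal solvent: vehicle (C), GsMTx-4, NF449 (N), and both inhibitors (NG). Base your conclusion on NG versus N, where the peptide has no P2X1 activity left to suppress. Present 100 × (1 − NG/N), together with 100 × (N − NG)/C for the share of untreated volume.

If NG is consistently smaller, you have a GsMTx-4-sensitive component independent of P2X1. These drugs alone cannot identify the channel responsible.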